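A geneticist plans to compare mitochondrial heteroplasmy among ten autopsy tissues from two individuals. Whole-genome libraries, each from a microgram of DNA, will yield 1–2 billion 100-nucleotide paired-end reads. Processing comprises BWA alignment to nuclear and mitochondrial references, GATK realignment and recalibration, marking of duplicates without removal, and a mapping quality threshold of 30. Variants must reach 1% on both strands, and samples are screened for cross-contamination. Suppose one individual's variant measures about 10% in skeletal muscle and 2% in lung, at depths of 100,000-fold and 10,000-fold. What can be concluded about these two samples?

A mitochondrial DNA molecule in either tissue first waits through the post-mortem interval. Replication soon stops, and the molecule may be nicked or occasionally deaminated, but a single-base variant should survive as well as its normal counterpart. Damage at any one site is generally far below 1%, so the proportion entering extraction should remain close to that at death.

The molecule is then sheared, ligated and perhaps amplified, and with duplicates retained it could be counted repeatedly. However, a microgram represents roughly 150,000 cells and tens to hundreds of millions of mitochondrial genomes. Even if only a few percent become library, there are far more molecules covering the site than reads, so most are never read and few are read twice. Many marked duplicates will be independent fragments that share endpoints on a small genome, and removing them could itself distort frequencies. Even tenfold true duplication would leave standard errors of only about 0.3 percentage points in muscle and 0.4 in lung, against a gap of eight.

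At alignment, the fragment could be joined by nuclear copies of mitochondrial sequence. Nuclear depth here is roughly 30–60-fold, so one unrecognised insertion would add a few tens of reads, against about 200 variant reads in lung and 10,000 in muscle. That could modestly inflate the lung value, but could not create the muscle excess.

The variant is therefore present in both samples and about five times as frequent in muscle. Approximate 95% counting intervals are 9.8–10.2% and 1.7–2.3%, with total technical uncertainty somewhat wider. The unequal depths are consistent with muscle's higher mitochondrial copy number and affect precision without explaining the difference. These values are averages over the cells sampled, and do not by themselves distinguish selection, drift or recurrent mutation as the cause.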